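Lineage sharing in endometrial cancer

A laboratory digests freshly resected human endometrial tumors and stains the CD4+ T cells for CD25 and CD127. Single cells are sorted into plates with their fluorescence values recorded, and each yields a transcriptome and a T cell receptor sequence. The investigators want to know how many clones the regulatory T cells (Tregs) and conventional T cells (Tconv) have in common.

Keep CD25+CD127+ cells separate from both CD25-negative Tconv and CD25+CD127-low Tregs. Although mostly conventional in blood, in breast tumors they can resemble activated Tregs and take part in much of the clone sharing with them. Counting them as Tconv can therefore inflate overlap between lineages.

That evidence is limited, so verify their identity in endometrial tissue. Compare their FOXP3, CCR8, LAYN and CTLA4 expression with both other populations from the same tumor. Then report all three pairwise overlaps for each patient, pooling populations only as a sensitivity analysis.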